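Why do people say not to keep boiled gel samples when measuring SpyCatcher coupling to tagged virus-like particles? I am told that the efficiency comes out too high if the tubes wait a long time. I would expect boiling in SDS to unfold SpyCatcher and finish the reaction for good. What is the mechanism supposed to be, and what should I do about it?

The mechanism is unsettled. Coupling requires folded SpyCatcher, so one possible explanation is that some of it refolds in SDS after heating and reacts with the remaining tag.

What happens is clearer. With original SpyCatcher and SpyTag-bearing norovirus-like particles, keeping denatured samples for a long time raises the apparent efficiency. That knowledge comes from people's time at the bench rather than from published measurements. The late product has the same covalent bond and the same mobility as the product you meant to measure, so densitometry counts both.

You do not need the mechanism to avoid the error, because loading immediately leaves no storage interval. Stored samples are trustworthy only when they pass two checks at your longest delay and usual temperature. A stored reaction aliquot must agree with one run fresh, and partners boiled separately, then mixed and stored, must yield no conjugate.

For your next measurement, get the gel ready before you heat anything, load right after boiling, and report conjugate signal as a fraction of coupled plus uncoupled tagged protein.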